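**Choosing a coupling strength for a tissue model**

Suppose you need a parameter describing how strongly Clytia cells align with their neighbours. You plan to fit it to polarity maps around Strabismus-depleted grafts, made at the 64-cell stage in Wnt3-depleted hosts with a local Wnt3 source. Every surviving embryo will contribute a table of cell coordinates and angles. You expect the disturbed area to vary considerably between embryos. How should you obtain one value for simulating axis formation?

The telling detail is that every survivor enters the fit with no record of graft shape. Very roughly a third of grafts integrate poorly and form protruding rosettes. These act as aboral poles, reorienting cells far into the host without any candidate knockdown. A model that treats them simply as patches lacking Strabismus risks absorbing an extra pole into its coupling parameter. Adding more embryos will not average that away.

1. **Supply matched controls.** Make grafts that omit only the Strabismus knockdown, so you can see what the operation contributes.

2. **Classify shape before fitting.** Collect cortical actin z-stacks from uncompressed embryos and compare side views with ungrafted epithelium. Report the frequency of protrusions, rosettes and elongated border cells in each treatment. Exclude protruding grafts on their shape alone, without consulting angles or model residuals.

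3. **Locate the Wnt source.** Knockdown does not reverse neighbours near it, so an undisturbed map there is no evidence of weak coupling.

4. **Calculate directions consistently.** Take apical centroid minus basal body to obtain Δx and Δy, then use atan2(Δy, Δx). The normal direction is aboral. Mark cells with offsets below 1 µm as unpolarised.

5. **Verify the retained pattern.** Compare oral, lateral and aboral circular means, treating embryos as replicates. Strabismus knockdown should break continuity at the border and reverse aboral neighbours only. Polarity that converges on the graft and crosses its border smoothly is the rosette pattern.

6. **Examine the flush controls.** They should show normal polarity. If they also reorient the host, try mosaics made by injecting morpholino and tracer into one blastomere at the 16-cell stage. This is a workable way around surgery, though it is not established as a better one.

Fit the coupling strength to flush grafts far from the source, with matched controls as the baseline, and carry that value into the simulation.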